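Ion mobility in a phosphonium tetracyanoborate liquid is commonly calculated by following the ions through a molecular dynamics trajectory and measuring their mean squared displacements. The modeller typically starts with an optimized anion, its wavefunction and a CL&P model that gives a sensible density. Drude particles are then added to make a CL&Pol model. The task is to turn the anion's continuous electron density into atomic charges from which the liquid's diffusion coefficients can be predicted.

A quick calculation with CHELPG charges can yield aggregated anions and diffusion four to seven times too slow, despite sensible nonpolarizable behaviour. Displacements follow from forces, and induced dipoles respond to local fields. Fitting the exterior potential plausibly leaves the buried boron and carbons poorly determined, with polarization amplifying the errors, although this explanation is unproven.

To avoid that fit, divide the density ρ directly. Free-atom densities define weights w_A = ρ⁰_A/Σ_J ρ⁰_J, giving Hirshfeld charges

q_A = Z_A − ∫w_A ρ dr.

These omit each atom's dipole,

μ_A = −∫(r − R_A)w_A ρ dr.

Represent it by nearby charges δ_AJ satisfying Σ_J δ_AJ = 0 and Σ_J δ_AJ R_J = μ_A. Then q_J + Σ_A δ_AJ is the atomic dipole moment corrected Hirshfeld (ADCH) charge, which Multiwfn computes.

Average equivalent atoms, keep the total at −1, and make each core–Drude pair sum to its ADCH value. Scale only cation–anion Lennard-Jones well depths, since scaling like-ion pairs too makes diffusion ten- to twentyfold too fast. Support is limited to a narrow range of phosphonium salts at 298 K, so check density and diffusion against measurements.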